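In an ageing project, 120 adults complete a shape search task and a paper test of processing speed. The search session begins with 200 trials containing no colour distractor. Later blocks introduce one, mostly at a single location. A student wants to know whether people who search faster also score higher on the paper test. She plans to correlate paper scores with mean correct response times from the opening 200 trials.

**1. When would a correlation from this task need adjusting for attentional capture?**

It would need adjusting if the predictor were learned suppression, the response time with rare distractor locations minus that with the frequent location. Strongly captured people have more to suppress, so that difference inherits capture's associations. Its reliability can also depend on a few extreme participants and should be re-estimated without them.

**2. Does that concern apply to her predictor?**

No, because her trials come before any colour distractor has appeared. They contain neither capture by that distractor nor learning about its location. Her measure is also a plain mean over many trials, which is usually much more reliable than a small difference between two means.

**3. How should she proceed?**

She should follow her plan, inspecting the scatterplot as usual and reporting Pearson's correlation with a confidence interval if the pattern is roughly linear. A negative value would mean that people with shorter search times tend to earn higher paper scores. The later blocks are unnecessary for this question.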